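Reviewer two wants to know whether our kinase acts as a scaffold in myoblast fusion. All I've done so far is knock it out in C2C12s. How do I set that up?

Rescue your knockout with wild-type and kinase-dead versions. If any inactive mutant restores fusion, catalysis is dispensable, which supports a scaffold role. Failure doesn't prove activity is needed, because even a folded mutant can lose ATP binding and the conformation its partners recognise.

Make at least two inactive mutants, such as the catalytic aspartate to asparagine and to histidine. Changing the ATP-binding lysine to methionine is another option, though any could destabilise the protein or retain activity. Effects vary between kinases, so check yours: titrate ATP against purified protein by microscale thermophoresis, and favour the mutant closest to wild type in affinity, localisation and turnover.

Generate lentiviral pools at matched, near-endogenous expression, include empty vector and parental cells, and confirm inactivity with a substrate phosphoblot. Keep cells at low passage and subconfluent during selection, because overgrown C2C12s fuse poorly afterwards.

Switch near-confluent cultures to 2% horse serum for four to five days, then stain for myosin heavy chain and nuclei. Across three independent experiments, score the percentage of nuclei in myotubes with at least three nuclei. Check myogenin too, to distinguish failed differentiation from failed fusion. If wild type doesn't rescue, try another knockout clone.

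A selective inhibitor in parental cells, if one exists, is a quick complementary test, though inhibitors can also alter conformation. Should kinase-dead rescue, claim a kinase-independent function. To call it a scaffold, show that its partners need it to associate, ideally with a binding mutant that fails to rescue.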